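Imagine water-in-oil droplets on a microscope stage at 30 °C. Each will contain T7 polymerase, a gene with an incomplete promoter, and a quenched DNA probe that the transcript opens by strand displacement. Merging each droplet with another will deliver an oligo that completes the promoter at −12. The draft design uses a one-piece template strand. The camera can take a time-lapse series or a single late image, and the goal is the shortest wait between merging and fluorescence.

**Which strand should the delivered oligo belong to?**

It should supply the upstream end of the template strand, leaving the non-template strand in one piece. The draft protects the strand that the polymerase reads, but thereby nicks the non-template strand, which gives slower transcription and less RNA.

**How much time could that cost?**

In bulk reactions at 30 °C, displacement takes about twice as long with the non-template nick. This describes the whole response, including lag and probe opening, so it does not mean that transcription runs at half the rate. The size of the gap in droplets needs checking.

**How should the camera be used to check it?**

Take time-lapse series of both layouts with the same transcript, concentrations and enzyme batch. Include droplets with an intact promoter and droplets that receive no oligo. Measure onset delay and half-time from the merge, because a late image may show both layouts saturated. If they match, adjust timing through gene concentration. Unless the curves contradict it, build the device around the template nick.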